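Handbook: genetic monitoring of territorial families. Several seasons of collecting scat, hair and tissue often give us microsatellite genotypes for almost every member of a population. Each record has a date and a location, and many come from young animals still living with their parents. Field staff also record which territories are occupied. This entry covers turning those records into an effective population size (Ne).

1. Split records into periods of one generation, about five years for wolves, to limit the mixing of generations.
2. Simulate known relationships from your allele frequencies to set a first-degree relatedness threshold, such as 0.45, because marker panels differ in resolution.
3. Drop one member of each such pair only when they lie within about one home range, or 10-15 km for Central European wolves. This choice matters most. Although fewer siblings should mean higher Ne, stretching to 25 km can lower it by roughly 40%, possibly by discarding neighbouring breeders.
4. Run COLONY's full-likelihood sibship method with the correct mating system. Keep sample size of the same order as Ne, since small samples can bias it.
5. Repeat at shorter and longer distances, recording sample sizes, because evidence for the drop is narrow and your population may differ.
6. Prefer the distance that tracks demographic Ne = (kN − 1)/(k − 1 + V/k), which provides an outside check. N counts territorial adults, and k and V are the mean and variance of territory-establishing offspring over completed lives. For European wolves, pack number is a rough substitute.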